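**Do not take a fall in FITC fluorescence with aluminum fluoride at face value**

Aluminum fluoride (1 mM AlCl₃ with 4 mM NaF) causes a large fall in the fluorescence of FITC-labeled gastric H⁺,K⁺-ATPase. Related ligands give modest changes: beryllium fluoride and true phosphorylation to E2P raise the signal by about 7–8%, and magnesium fluoride lowers it by about 8%. The usual approach is to run all three phosphate analogs and read each trace as a conformation, which risks reporting a distinct aluminum fluoride state that is not there. Whenever you follow a pump's states with FITC, be alert to an outsized drop with aluminum fluoride alone.

The fall is probably an artifact. One possible cause is a direct reaction with the dye, although free dye may not show the same dimming. Alternatively, the mixture could alter the membranes or the protein around the label. The labeled enzyme keeps near-normal sensitivity to all three analogs, so confirming inhibition gives no warning.

A workable approach is to leave aluminum fluoride out of the fluorescence comparison and study that state by structural methods or radiolabeled antagonist binding. Both give usable results with the same aluminum mixture, though with an antagonist present they describe the antagonist-bound enzyme.

For fluorescence, compare beryllium fluoride (1 mM BeSO₄, 4 mM NaF, 1 mM MgCl₂) and magnesium fluoride (5 mM MgCl₂, 10 mM NaF) against true E2P (5 mM MgCl₂, 5 mM phosphate).

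The large fall is established for this enzyme, dye and aluminum concentration. With another pump, another dye or less aluminum, check before interpreting the trace. Add your working mixture to native labeled membranes, denatured labeled membranes and free dye at matched pH, and treat dimming in either control as interference. Also compare the dose dependence and timing of the native signal with those of inhibition, using p-nitrophenyl phosphate as the substrate because FITC blocks ATP binding.

Read an aluminum fluoride trace as conformation only if the controls stay flat and the signal tracks inhibition. Otherwise, leave it out and study that state another way.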